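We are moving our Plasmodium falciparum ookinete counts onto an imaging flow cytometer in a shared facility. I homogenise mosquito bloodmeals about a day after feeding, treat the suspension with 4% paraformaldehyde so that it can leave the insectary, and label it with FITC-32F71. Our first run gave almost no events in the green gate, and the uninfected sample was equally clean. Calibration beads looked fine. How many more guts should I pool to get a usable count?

Pooling more guts is the normal answer to rare events, but it cannot help if the parasites are unlabelled. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, and that would apply in a cytometer just as on a slide. Your beads test the instrument and your uninfected sample tests background. Neither shows that the antibody binds.

Take homogenate with ookinetes confirmed by Giemsa and split it. Stain half unfixed and half after your current fixation, with uninfected controls for both, and compare them under a microscope within containment. If only the unfixed ookinetes light up, discard the counts from your first run.

For counts now, air-dry a measured volume of homogenate on coated slides, fix in ice-cold acetone for two minutes and stain. To keep using the cytometer, validate another antibody or try staining before fixation. Neither is guaranteed, so check recovery against the slides and have the inactivation step approved. Also keep some mosquitoes until day 10, because abundant oocysts after an empty run would show that you missed the ookinetes.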